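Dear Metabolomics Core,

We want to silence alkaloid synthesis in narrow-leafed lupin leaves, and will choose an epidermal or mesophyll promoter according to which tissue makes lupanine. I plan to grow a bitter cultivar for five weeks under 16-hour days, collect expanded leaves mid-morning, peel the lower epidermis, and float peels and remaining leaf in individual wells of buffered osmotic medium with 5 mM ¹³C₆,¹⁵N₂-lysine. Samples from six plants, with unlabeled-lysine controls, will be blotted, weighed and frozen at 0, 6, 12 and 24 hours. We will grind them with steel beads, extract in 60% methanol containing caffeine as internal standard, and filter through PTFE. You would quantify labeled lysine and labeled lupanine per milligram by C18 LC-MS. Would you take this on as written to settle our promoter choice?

Thank you for the detailed plan. Following labeled lysine sensibly separates new synthesis from stored lupanine, which may have arrived from elsewhere. The large unlabeled pool should interfere little because the product will be several mass units heavier. Aqueous methanol should extract lupanine adequately, and although lysine is poorly retained on C18, it is only a supporting measurement.

The harder question is what each tissue goes through after peeling. Many epidermal cells may tear immediately. The survivors have little photosynthetic capacity and lose the mesophyll that fed them, then float for hours while metabolites leak into the medium. By your first labeled harvest at six hours, they may have largely stopped making alkaloids, even if they were the main producers in the plant. Finding labeled lysine in them would not establish their health, since it can also soak into walls and dead cells.

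The remaining leaf has a much easier day. It retains its reserves, takes up lysine through the stripped surface, and still carries its veins and an intact, well-fed upper epidermis. Any lupanine made by that epidermis would be credited to mesophyll. Weak labeling in peels and strong labeling in the remainder could therefore arise whichever tissue normally makes lupanine, and expressing results per milligram cannot resolve that. Strong labeling in peels would be informative, but the opposite result could send you into a long transformation effort with the wrong promoter.

I would not use this as written to settle the choice, as I am fairly confident that it risks a false mesophyll assignment. I suggest two changes. First, base the decision on transcripts of lysine decarboxylase and your intended silencing target in tissue frozen immediately after separation, since silencing must act where those transcripts are. Second, compare epidermis with mesophyll free of both epidermal layers, obtained by microdissection if necessary. Expression does not prove where every pathway step occurs, but it should reflect the intact leaf and answer your promoter question more directly.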